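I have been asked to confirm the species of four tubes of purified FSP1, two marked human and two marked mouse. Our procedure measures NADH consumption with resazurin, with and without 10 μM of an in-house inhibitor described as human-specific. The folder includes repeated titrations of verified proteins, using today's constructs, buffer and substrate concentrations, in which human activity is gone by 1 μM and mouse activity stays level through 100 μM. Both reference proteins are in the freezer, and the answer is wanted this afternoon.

The natural first move is to run the single dose and call the resistant tubes mouse. Is there any reason I shouldn't?

I would hesitate if the description rested only on cell experiments. That is the catch with iFSP1, which is human-specific in cells yet inhibits purified mouse FSP1 with an IC50 around 13 μM, compared with 0.33 μM for human. With that compound, 30 μM would knock down both, and I would need about 2 μM and limits from curves in our assay.

For our inhibitor, though, the folder already holds those curves, measured under the conditions I will use. The prescribed 10 μM is well above what stops the human enzyme and well inside the range that the mouse enzyme tolerates. Another titration would add nothing to this decision.

I will follow the procedure as written, with solvent wells, enzyme-free blanks and both references on the plate. I will subtract the blanks and divide each treated rate by its solvent rate. Provided the references behave normally, I will report inhibited tubes as human and unaffected tubes as mouse.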